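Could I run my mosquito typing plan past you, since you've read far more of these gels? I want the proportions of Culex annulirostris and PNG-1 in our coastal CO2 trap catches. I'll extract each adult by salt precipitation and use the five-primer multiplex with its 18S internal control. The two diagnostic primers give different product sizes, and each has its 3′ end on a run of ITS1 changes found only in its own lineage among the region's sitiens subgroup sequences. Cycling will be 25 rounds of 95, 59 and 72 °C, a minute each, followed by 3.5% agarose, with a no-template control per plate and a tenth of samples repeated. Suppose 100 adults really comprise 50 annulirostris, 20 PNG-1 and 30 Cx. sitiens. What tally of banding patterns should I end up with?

Let's start with whether 25 cycles is enough. Ribosomal DNA comes in hundreds of copies per genome, so a few nanograms of mosquito DNA gives us roughly a million targets. At about 1.8-fold per cycle, we gain roughly two millionfold, giving around 10¹² products. A visible band needs only about 10¹⁰ to 10¹¹, so we have room for a mediocre salt extraction.

Next, could the 18S control use up the reagents and hide a diagnostic band? Both targets sit in the same repeat, so they start at about equal numbers. To fall tenfold behind, the diagnostic product would need to amplify roughly 10% less each cycle, and even then we would probably see it. Typical reactions contain several times 10¹² molecules of each primer, so exhaustion comes after the bands become visible. A minute's extension is ample for the short products we resolve on 3.5% agarose.

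Could a diagnostic primer amplify the wrong lineage? A single terminal mismatch sometimes leaks, but we have a run of changes at the 3′ end, checked against the regional relatives. With annealing at 59 °C and only 25 cycles, visible cross-priming is unlikely.

So we should tally about 50 lanes with the control plus the annulirostris band, 20 with the control plus the PNG-1 band, and 30 with the control alone. Those last 30 are our Cx. sitiens, although in real catches that pattern means only "neither target". The no-template controls should be blank, and any wholly blank mosquito lane is a failure to repeat.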